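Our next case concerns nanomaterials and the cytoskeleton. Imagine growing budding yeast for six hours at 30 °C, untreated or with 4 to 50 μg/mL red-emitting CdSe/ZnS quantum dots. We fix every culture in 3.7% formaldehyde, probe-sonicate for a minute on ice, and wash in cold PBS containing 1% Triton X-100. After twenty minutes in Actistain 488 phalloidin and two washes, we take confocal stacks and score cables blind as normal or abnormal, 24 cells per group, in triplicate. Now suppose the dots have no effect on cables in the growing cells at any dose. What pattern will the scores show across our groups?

Actin cables are delicate, and slow fixation or hard sonication can leave some looking faint or broken, so we may score a few cells as abnormal that were healthy in life. Could that handling create a difference between our groups? It would have to damage dot-treated cells more than controls. Yet every culture receives the same treatment, and formaldehyde has cross-linked the cables before they meet the probe, detergent or phalloidin. Any dots remaining after the washes have no obvious way to rearrange those fixed structures, and their red emission is readily separated from our green stain. Blind scoring also keeps our expectations out of borderline calls. Handling can therefore shift the shared baseline, but it gives us no reason to expect a dose response.

We should see about the same proportion of abnormal cells, probably a minority, in the untreated group and at every dose from 4 to 50 μg/mL. With 24 cells per group, each cell counts for roughly four percentage points, so replicates will scatter by a few cells around a flat trend.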